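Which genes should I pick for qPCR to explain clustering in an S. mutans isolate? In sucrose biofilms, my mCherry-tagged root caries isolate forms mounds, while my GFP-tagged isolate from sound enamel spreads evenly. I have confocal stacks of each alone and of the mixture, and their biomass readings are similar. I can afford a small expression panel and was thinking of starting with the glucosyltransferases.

Before buying primers, establish that the mounds belong to the isolate. An mCherry construct can induce aggregation in some S. mutans backgrounds and not others, so your panel might end up explaining a tagging effect. Similar biomass cannot rule that out. Nobody knows how common this is, but imaging will answer it for your pair.

Put each reporter into each isolate. Culture those four individually beside the two untagged parents, on at least three independent occasions. With a common counterstain in a separate channel and fluorescent dextran for glucan, collect five or more stacks per sample. Compare overall form, coverage, aggregate size and thickness, and exclude any derivative whose departure from its parent consistently exceeds replicate scatter.

If the untagged root isolate makes mounds and the untagged enamel isolate spreads, you have a difference worth a panel. If only the red derivative makes mounds, you do not. In that case, redo the mixture with the colors reversed, provided both of those strains pass, or try another vector or reporter. Choose genes for whatever difference survives.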